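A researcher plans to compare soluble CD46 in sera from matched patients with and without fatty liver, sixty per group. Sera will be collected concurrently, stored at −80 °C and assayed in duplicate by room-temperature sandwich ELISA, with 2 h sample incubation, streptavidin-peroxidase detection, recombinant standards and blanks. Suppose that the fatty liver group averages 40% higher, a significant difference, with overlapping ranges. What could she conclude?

The sera are frozen and then thawed for a room-temperature assay, so it is natural to ask whether some soluble CD46 is lost before it is measured. To create a 40% difference from equal starting levels, however, the control sera would have to lose nearly 30% more of their signal, proportionally, than the fatty liver sera.

Nothing here suggests such an imbalance. The groups are collected concurrently, so they have similar storage times, and both undergo the same thawing and incubation. Proteolysis is negligible at −80 °C, and serum contains abundant protease inhibitors that limit it during two hours on the bench. The extracellular part of CD46 also consists largely of compact, disulfide-bonded domains, which should tolerate a thaw well. A small proportional loss shared by both groups would lower both means and leave their ratio unchanged.

She can therefore conclude that serum soluble CD46 is about 40% higher on average in patients with fatty liver than in matched patients without it, and she should report that estimate with its confidence interval. The overlapping ranges are entirely compatible with a real difference in means. They indicate that no single cutoff will classify every patient correctly, and diagnostic usefulness would need a ROC analysis and validation in a separate cohort. The finding is an association, which leaves open whether raised CD46 contributes to the disease or results from it.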